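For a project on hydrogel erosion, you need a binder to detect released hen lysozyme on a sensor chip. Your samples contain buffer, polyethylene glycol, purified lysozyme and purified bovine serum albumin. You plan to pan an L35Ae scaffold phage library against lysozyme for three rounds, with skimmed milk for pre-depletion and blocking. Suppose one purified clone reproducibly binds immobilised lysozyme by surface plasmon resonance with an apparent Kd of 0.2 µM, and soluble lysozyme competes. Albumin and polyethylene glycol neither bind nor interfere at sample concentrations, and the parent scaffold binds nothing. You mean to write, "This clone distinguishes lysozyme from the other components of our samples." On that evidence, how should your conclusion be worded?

The library first meets skimmed milk, and phage that bind it are discarded. Milk contains alpha-lactalbumin, a structural relative of lysozyme, so some useful clones could be lost there, but that affects the range of binders recovered and takes nothing from the one in hand. Milk also contains relatively little serum albumin, so depletion alone would not guarantee removal of albumin binders. That gap is closed by testing the purified clone directly against albumin at the sample concentration.

Three rounds on immobilised lysozyme could next enrich phage that recognise the support, or a conformation found only on surface-bound protein. This would matter, since the lysozyme leaving the hydrogel is in solution. Competition by soluble lysozyme answers the objection. Binding by the purified protein also shows that activity survives removal from the phage.

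On the chip, lysozyme's strong positive charge raises the possibility of nonspecific attraction. The inactive parent scaffold shows that binding depends on the selected changes, although it cannot exclude recognition of some other basic protein. No such protein is in these samples, however, and the sentence claims nothing about serum, egg white or related lysozymes. The only other macromolecules present are albumin and polyethylene glycol, and both have been tested for binding and for interference.

The affinity of 0.2 µM could be influenced by surface density or mass transport, which the word "apparent" already allows for. It will bear on the eventual detection limit, but the conclusion concerns discrimination and makes no promise about sensitivity.

Keep the sentence as written: "This clone distinguishes lysozyme from the other components of our samples." Reproducible binding, competition in solution and the negative results for albumin, polyethylene glycol and the parent scaffold support it directly. I am confident it needs no further qualification or experiment.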